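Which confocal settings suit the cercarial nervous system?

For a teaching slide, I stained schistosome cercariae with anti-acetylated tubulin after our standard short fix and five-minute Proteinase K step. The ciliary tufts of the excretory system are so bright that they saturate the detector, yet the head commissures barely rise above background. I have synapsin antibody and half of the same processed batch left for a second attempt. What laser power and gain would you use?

Bright excretory cilia beside missing nerves, after Proteinase K, point to epitope loss. Even a brief digest often erases neural tubulin labeling while sparing flame cells, and no detector setting can restore it. Your leftover animals are a poor choice too, since the enzyme also impairs synapsin staining. Collect a new batch, give it 2 hours in 4% formaldehyde, rinse, and use 1% SDS in PBS for 20 minutes as the permeabilization step. Leave out all protease. Then rinse, block and apply anti-synapsin before adjusting the microscope.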